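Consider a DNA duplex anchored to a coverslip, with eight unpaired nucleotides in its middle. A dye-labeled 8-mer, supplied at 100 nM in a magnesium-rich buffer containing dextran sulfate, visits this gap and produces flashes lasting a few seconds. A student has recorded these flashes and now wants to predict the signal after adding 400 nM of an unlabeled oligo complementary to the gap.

Expect shorter flashes as well as less total binding. A model in which the competitor only fills empty gaps can overestimate dwell time, because 100–600 nM complementary oligo can markedly shorten visits, even without a designed toehold. Titrate matched and single-mismatch competitors separately, starting from zero, and measure both event frequency and mean dwell τ. The mismatch should suppress binding much less. Try fitting 1/τ = 1/τ₀ + kC, where C is competitor concentration and τ₀ is the competitor-free dwell. Findings differ between laboratories, so check your own curve and use pure blocking if it stays flat.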